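An analyst would expect that capping cysteine with a reagent before mass spectrometry preserves the free amount in a cell extract. But the reagent also draws cysteine out of a reversible complex with pyruvate. Free and bound pools are reported together, which can conceal a fall in the free one.

A pharmacologist who equates drug disappearance with metabolism also gets too large an answer. Hydrophobic drugs can be lost without being metabolised, to an extent that varies inexplicably between enzyme preparations. Each number covers more than its name promises.

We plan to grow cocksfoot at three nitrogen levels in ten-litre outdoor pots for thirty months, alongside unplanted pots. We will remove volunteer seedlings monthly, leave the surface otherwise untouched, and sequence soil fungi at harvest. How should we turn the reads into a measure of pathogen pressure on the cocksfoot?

The tempting measure, the "plant pathogen" share, is another inclusive total, and will run high wherever something else feeds it. Moss readily colonises such pots, and its parasites would be counted like the bound cysteine or the unmetabolised loss. Their response to nitrogen could create or conceal an apparent effect on the grass's enemies. No reagent causes this, so the repair lies in analysis.

Build the measure from individual taxa, because one probable moss parasite can account for most of a treatment effect. Neither weeding nor its absence from unplanted pots excludes that. Record moss cover in every pot, rank taxa by their contribution to the nitrogen effect, and check the leaders' known hosts. Report the effect with and without the dominant taxon and specialists on other hosts. Consider mechanisms involving cocksfoot only if its plausible pathogens respond.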